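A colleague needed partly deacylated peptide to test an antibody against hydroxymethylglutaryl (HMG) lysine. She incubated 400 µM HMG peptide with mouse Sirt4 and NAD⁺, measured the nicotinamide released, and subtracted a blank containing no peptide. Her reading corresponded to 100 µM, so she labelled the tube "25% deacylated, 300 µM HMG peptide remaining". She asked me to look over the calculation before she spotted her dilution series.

The label probably overstates conversion about 2.5-fold. Her calculation assumes one deacylated lysine for each nicotinamide, but nicotinamide leaves NAD⁺ before the acyl group comes off. HMG peptide, although a good substrate, also stimulates Sirt4 to hydrolyze NAD⁺ while the peptide stays modified. Expect only about 40% of the nicotinamide to represent product. Her blank could not remove the excess, because it lacked the peptide that triggers it.

Provisionally, the tube holds 0.4 × 100 = 40 µM product and 360 µM HMG peptide, which is 10% conversion. That factor rests on little evidence and may shift with sequence or conditions. An antibody standard needs an accurate concentration, so I recommended the following.

1. Repeat the reaction and blank, following nicotinamide and peptide conversion under identical conditions over the same interval. Run the acetylated version of the peptide alongside.
2. Quench starting and final aliquots with an equal volume of 0.5% trifluoroacetic acid.
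3. Quantify modified and deacylated peptide against standards by reverse-phase HPLC or LC-MS, allowing for the twofold dilution. Label the antibody standard with these values.
4. Calculate the coupling fraction, f = deacylated peptide formed / blank-corrected nicotinamide released, separately for each peptide.
5. Confirm that substrate lost equals product gained and that the acetyl control gives f near 1. If that control is also low, examine calibration and peptide recovery first.
6. For routine monitoring of later batches made the same way, take product as f × nicotinamide, and subtract it from the starting peptide to find what remains. Check that f holds before changing the incubation time or peptide concentration.

Showing that the signal requires enzyme, peptide and NAD⁺ would not rescue the original label, since the extra hydrolysis requires all three too. Nor would simply seeing a product peak. She needs to know how much product is in it.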